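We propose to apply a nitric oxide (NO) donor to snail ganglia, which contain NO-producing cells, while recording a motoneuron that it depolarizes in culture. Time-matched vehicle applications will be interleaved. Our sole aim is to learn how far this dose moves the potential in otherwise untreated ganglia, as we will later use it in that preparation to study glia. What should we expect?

Electrode drift is the obvious objection, but the interleaved controls cover it. More interesting is that the tissue makes what you will add, and an existing supply can hide an addition's effect. A protein digest in bacterial medium does this by delivering iron, masking the benefit of added iron carriers. Here, local NO may saturate the motoneuron, which would mislead anyone asking whether NO matters to it.

You, however, want only the dose's net effect in untreated ganglia, and any saturation belongs in that answer. Expect a smaller shift than in culture, possibly none. Proceed as written: subtract the potential before application from that afterward, measuring between spikes, and report the difference from vehicle.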